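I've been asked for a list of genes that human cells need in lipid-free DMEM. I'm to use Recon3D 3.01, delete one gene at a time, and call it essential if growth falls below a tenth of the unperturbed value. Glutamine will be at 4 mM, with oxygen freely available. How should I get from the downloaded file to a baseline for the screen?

A defined medium obliges the network to build everything else itself. Yet distributed models often include artificial supplies, and these can cover for routes that were never written. If I keep such a supply, real pathways look dispensable. If I remove it, everything downstream stops.

In this release the supply is a triglyceride sink acting as a source. It covers for the absence of any route from real fatty acyl-CoAs to Rtotal, Rtotal2 and Rtotal3, the generic chains in biomass phospholipids. Leaving it open could drop fatty acid synthesis genes from my list. Closing it leaves a baseline of zero, against which no deletion can be scored.

So I'll close sinks, demands and all uptake except medium and oxygen, then repair the network. One cytosolic reaction will reversibly pool one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA. Two more will interconvert that with Rtotal2-CoA and Rtotal3-CoA. I'll test each donor with a temporary demand, remembering that human cells can't make linoleate. Deletions can start once the model grows on DMEM and yields no ATP or carbon without uptake.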